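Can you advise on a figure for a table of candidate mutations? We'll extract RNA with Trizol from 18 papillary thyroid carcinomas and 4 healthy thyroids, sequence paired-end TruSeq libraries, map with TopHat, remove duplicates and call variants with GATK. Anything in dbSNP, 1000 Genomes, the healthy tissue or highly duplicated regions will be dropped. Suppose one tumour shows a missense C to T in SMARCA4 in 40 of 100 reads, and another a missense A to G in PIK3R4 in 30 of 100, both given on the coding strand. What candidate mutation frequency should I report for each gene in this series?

If these entries later proved wrong despite clean filters, I would look first at the step from an RNA mismatch to a DNA variant. Both changes have the direction that editing produces, since A-to-I reads as A to G and C-to-U reads as C to T. However, editing would have to alter 30% or 40% of transcripts at a coding site in one tumour while going undetected in the other 21 samples. Most A-to-I editing lies in noncoding repeats, and efficient recoding sites tend to recur across samples. C-to-U editing at that level is rarer still. Editing is therefore unlikely for either, and so many supporting reads after duplicate removal also argue against random sequencing error.

The other thing your controls cannot see is a rare inherited variant. Databases and four healthy glands will not remove every patient's private alleles, and these can readily outnumber the few somatic coding mutations in a papillary carcinoma. Fractions of 40% and 30% fit either a somatic mutation diluted by normal cells or a germline allele with some uneven expression. This is a substantial possibility, and it prevents you from calling either change somatic or a driver. It does not alter the count of candidates passing your filters, which is what your table describes.

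I would report 1 of 18 tumours, or 5.6%, for SMARCA4 and the same for PIK3R4, assuming the genes are adequately covered across the series. The 40% and 30% belong in a separate column as RNA variant allele fractions, and the healthy glands stay out of the denominator. Label both as candidates detected in RNA, with somatic status undetermined. Sequencing the two sites in tumour and matched normal DNA would establish whether they can be promoted to confirmed somatic mutations.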